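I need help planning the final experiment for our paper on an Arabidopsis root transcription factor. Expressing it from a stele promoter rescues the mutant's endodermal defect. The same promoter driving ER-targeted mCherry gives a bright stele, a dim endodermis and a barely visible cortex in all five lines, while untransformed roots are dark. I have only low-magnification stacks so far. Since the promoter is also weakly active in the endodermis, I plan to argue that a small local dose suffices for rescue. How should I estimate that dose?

An ER-targeted mCherry construct can also yield free mCherry, which at about 27 kDa moves readily between plant cells. Your dim endodermis may therefore contain protein made in the stele. If so, a dose calculated from it would be meaningless, and the rescue could reflect action from another layer. Your five lines share the construct, and your dark controls address only autofluorescence, so establish the boundary first.

1. Take thin, high-magnification confocal sections through endodermal and cortical nuclei. Set the exposure for those cells, even if the stele saturates.
2. Score each layer separately. This is the decisive step. ER signal forms a network and a ring around a dark nucleus, whereas free protein fills the nucleus and cytoplasm. Haze that ignores cell boundaries suggests optical spillover.
3. Plot intensity against distance from the stele. Declining nuclear and cytoplasmic signal points to movement, but a decline alone could also be graded transcription.
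4. Assign expression only to cells with clear ER signal, allowing for protein inherited through division. Describe cells with only free signal as probable recipients, without excluding weak expression.
5. Drive ER-targeted CFP or YFP from the same promoter and image at comparable sensitivity. If the halo disappears, it was probably an artifact. RNA in situ hybridization provides an independent check.

Do not try to subtract a standard mobile fraction. Its size and range have not been quantified, and the evidence comes from a limited set of Arabidopsis root constructs.

If endodermal expression holds up, local action remains possible, and you can test it with an endodermis-specific driver. If it does not, drop the dose argument and ask whether the factor itself moves. Express it in the stele with a triple mCherry or double GFP tag, check that it stays there, and confirm that the fusion is active before interpreting any loss of rescue.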